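A Toxoplasma parasite can glide badly merely because one kinase carries a bulky fluorescent degradation tag. Triggering the kinase's destruction then lowers gliding no further, hiding its role. The tag's size is probably to blame.

In fission yeast, a fluorescent tag on a wall-building enzyme partly rescues a division mutant, possibly by making the enzyme more active. The mutant looks misleadingly mild. One label harms and the other helps, but both shrink a comparison in every repeat.

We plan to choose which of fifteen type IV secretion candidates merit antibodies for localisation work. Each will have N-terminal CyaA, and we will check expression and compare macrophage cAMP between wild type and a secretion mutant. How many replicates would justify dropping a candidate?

All the replicates would use the same altered protein, and repetition reduces noise while preserving whatever the alteration does.

- The kinase or enzyme tag corresponds to CyaA.
- Gliding or division corresponds to delivery.
- The overlooked role corresponds to a wrongly dropped substrate.

No number is enough with this design. Although type IV signals are generally C-terminal, certain substrates are delivered efficiently only with CyaA on that end, and proteins sharing a domain may prefer opposite orientations. Build both fusions for all fifteen before adding replicates, and never average the two. One well-expressed negative is inconclusive. Set a candidate aside as "translocation not detected" only when both are expressed and negative while the controls work.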